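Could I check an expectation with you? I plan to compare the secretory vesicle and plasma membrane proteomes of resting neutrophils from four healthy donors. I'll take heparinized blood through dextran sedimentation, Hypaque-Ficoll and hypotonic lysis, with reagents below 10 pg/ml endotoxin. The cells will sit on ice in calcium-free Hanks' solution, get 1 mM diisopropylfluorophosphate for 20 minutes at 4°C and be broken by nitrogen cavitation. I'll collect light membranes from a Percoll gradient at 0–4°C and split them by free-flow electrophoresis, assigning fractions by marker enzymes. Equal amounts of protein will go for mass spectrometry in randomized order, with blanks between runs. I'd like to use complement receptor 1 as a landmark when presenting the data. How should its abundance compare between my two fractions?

In resting neutrophils, roughly 80–90% of complement receptor 1 (CR1) is stored in secretory vesicles. If the two compartments contain broadly similar amounts of protein, equal loading should give a vesicle advantage of roughly four- to ninefold.

Isolation could erode this, because secretory vesicles fuse within minutes of warm stimulation, while dextran sedimentation and Ficoll separation take about an hour. Starting from an 85:15 distribution, however, about 40% of the vesicle pool would have to fuse merely to equalize the totals. A plausible loss of 10–20% still leaves a ratio of two or three to one. Low endotoxin limits stimulation, and subsequent cold, calcium-free handling largely stops fusion. The surviving vesicles also retain their CR1 per unit protein, so reversal is unlikely.

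Incomplete electrophoretic separation would also compress the difference. A true sixfold ratio falls to roughly twofold with 20% cross-contamination each way, but the ordering survives, and latent versus non-latent alkaline phosphatase will reveal the overlap.

CR1 should therefore be clearly more abundant in the secretory vesicle fraction, probably by a few fold, with a smaller signal in the plasma membrane fraction. It is a suitable vesicle-enriched landmark.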